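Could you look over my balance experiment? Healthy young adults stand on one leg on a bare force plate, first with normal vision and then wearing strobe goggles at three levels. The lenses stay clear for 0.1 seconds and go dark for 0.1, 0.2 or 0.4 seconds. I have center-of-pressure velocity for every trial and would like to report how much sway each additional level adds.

Analyze the levels as separate categories, comparing each with baseline, and drop the per-level slope. Higher levels block more vision but also flicker more slowly, so they are not an ordered dose.

Label each with its occluded fraction, dark / (clear + dark), and frequency, 1 / (clear + dark). Yours are 50% at 5 Hz, 67% at 3.3 Hz and 80% at 2 Hz.

Expect velocity to rise by roughly half at the first level and then flatten. A slope would spread that single jump across all three levels.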